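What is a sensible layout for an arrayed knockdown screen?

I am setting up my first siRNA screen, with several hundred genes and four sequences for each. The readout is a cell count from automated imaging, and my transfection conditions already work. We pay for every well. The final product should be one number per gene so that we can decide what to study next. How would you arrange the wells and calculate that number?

Best answer: The customary design gives every siRNA its own well and averages the four results, which quadruples the cost of a replicate and may not improve the ranking at all. Each sequence represses its own set of unintended transcripts, so two siRNAs against one gene often barely agree, even when each repeats nicely. More repeats leave that bias untouched. A mixture of the four can rank genes at least as consistently as their separate average, perhaps because mixing weakens each one's off-target activity while preserving their shared action.

Start by making one equal-parts pool per gene. Its combined concentration should match what you would use for a lone siRNA, such as 20 nM.

Screen the pools in two independent runs. The second lets you spot failed plates and transfections, and you can stop there if the runs match well.

For scoring, take y = log2(count + 1). Find the median of y across each plate's library wells, and the median absolute deviation from it. Then compute z = (y − median)/(1.4826 × median absolute deviation). This scaling is appropriate when most genes do little. Order the genes by their mean z from the two runs.

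Put whatever money remains into fresh sequences, working down from the top candidates. This matters because a pool can be reproducibly wrong. Keep those validation siRNAs separate so that you can interpret each one.

Experience with pools differs between labs, so treat them as a default to be tested. Take a subset of genes through both layouts with the same number of repeats, and see how each correlates with the average of independent siRNAs from a second supplier. Both correlations will probably be modest. Resample the genes to get a bootstrap interval for the difference, and pay for singles only if they convincingly win.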